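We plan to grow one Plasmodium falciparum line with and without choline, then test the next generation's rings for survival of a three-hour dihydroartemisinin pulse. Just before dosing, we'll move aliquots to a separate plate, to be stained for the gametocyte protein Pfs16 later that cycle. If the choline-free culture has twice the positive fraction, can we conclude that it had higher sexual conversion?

An early marker standing in for development can mislead if a treatment turns it on in cells that go no further. Dihydroartemisinin may do that to rings: same-cycle Pfs16 positivity can increase without detectably more gametocytes, so apparent induction needs confirming by day-4 morphology or another reporter.

That requires the scored cells to have met the drug, though, and yours leave the culture before it is added. In such parasites Pfs16 is a standard measure of conversion, and choline withdrawal is a well-established stimulus. Stain as planned, score positives among all parasites, and, if the difference holds across replicates, report higher conversion without choline.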